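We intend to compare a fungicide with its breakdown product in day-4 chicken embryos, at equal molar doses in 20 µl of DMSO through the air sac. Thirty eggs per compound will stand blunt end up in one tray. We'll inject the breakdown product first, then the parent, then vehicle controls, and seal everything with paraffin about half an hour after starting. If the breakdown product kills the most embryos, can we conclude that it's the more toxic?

Not from this design. Your groups differ in how long they are held after treatment, as well as in what they receive. When the holding position leaves tissue close to an undispersed dose, a ranking of treatments can turn out to be a ranking of delays.

Eggs given the breakdown product would stand for most of the half hour, and the last controls hardly at all. Just a few minutes upright has been reported to raise mortality at this age, probably because the embryo floats under the air sac and meets concentrated DMSO. The evidence is informal and gives no figure you could correct by. The bias would run towards exactly the result you describe, and healthy controls would offer false reassurance, having waited least. You might declare the breakdown product more hazardous when it isn't.

To make the comparison interpretable, eliminate the upright wait for every egg. Shuffling the order alone would spread the losses among the groups without preventing them. Prepare all three solutions, the labels and the molten paraffin first, and interleave the treatments. Inject one egg, seal it and lay it horizontally within seconds, leaving your notes and the next egg until that's done. Then return the eggs to random incubator positions, still on their sides, and continue incubating them horizontally.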